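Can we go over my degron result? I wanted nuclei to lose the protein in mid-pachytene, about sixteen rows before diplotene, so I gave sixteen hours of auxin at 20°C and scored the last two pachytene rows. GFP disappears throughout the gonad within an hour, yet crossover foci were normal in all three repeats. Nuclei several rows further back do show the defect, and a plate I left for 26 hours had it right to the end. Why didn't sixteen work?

Sixteen hours was most likely too short, because one row per hour only holds in early prophase. Nuclei slow to roughly 0.8 rows per hour in mid-pachytene and 0.6 in late pachytene. Fifteen hours without protein covers only nine or ten rows, so the nuclei you scored were already around the start of late pachytene when it disappeared, and had probably finished needing it. Sixteen rows takes about 24 hours, plus your hour for depletion. Those further back lost it at an earlier stage, and by 26 hours such nuclei had reached the end.

The rate can vary with genotype, sperm supply and old age, so check it in your strain. If your nuclei move faster than this, the protein may be needed earlier than you targeted. That would fit a role in establishing crossover sites, with little need for it afterwards.

Start with your existing slides. Count the rows from diplotene back to where the defect begins, then repeat with 12, 16, 20 and 24 hours of auxin in age-matched animals, scoring every row in about ten gonads each. The slope of boundary position against time gives the speed, and extrapolating back to one hour estimates where the requirement ends, allowing for faster movement further back. If the boundary is ragged, measure speed by photoconverting about three rows of Dendra2::H2B nuclei at your starting position and imaging after ten hours on auxin. EdU averages movement from meiotic entry, which hides the slowdown.

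For a reliable defect in the last two rows, use 26 hours. Before claiming the protein is dispensable later, check by antibody that no chromosome-bound pool survives.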